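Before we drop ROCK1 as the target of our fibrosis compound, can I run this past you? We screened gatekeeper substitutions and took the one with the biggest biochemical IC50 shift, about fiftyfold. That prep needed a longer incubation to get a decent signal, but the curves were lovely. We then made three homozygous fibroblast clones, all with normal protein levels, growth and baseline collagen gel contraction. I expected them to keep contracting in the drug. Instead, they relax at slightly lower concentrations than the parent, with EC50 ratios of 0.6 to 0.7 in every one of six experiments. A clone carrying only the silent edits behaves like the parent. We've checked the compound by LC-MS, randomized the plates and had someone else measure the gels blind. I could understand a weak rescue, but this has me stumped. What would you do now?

Don't drop ROCK1 yet. That longer incubation suggests your mutant is catalytically weak. If so, ROCK2 may be carrying contraction in your clones, and if your compound hits it too, resistance can vanish or reverse. Normal growth and baseline contraction would hide this. The mutation may also have raised the ATP Km, eroding resistance in cells because ATP competes less effectively.

I'd proceed in this order.

1. Compare mutant and wild type at matched enzyme concentrations, measuring initial rates, ATP Km and IC50 at 1 mM ATP or above. Read substrate phosphorylation directly, since weak mutants can still autophosphorylate. Poor turnover at saturating ATP indicates a weak enzyme, while a collapsing shift implicates ATP affinity. Test the compound on ROCK2 too.

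2. Run contraction curves on the parent and clones with a ROCK2-selective inhibitor such as belumosudil, an unrelated relaxant and, if available, a ROCK2-sparing ROCK1 inhibitor that your mutant resists. Hypersensitivity to only the first supports compensation, though it doesn't prove ROCK1 is your target.

3. Knock down ROCK2 in the parent and clones, then measure contraction and MYPT1 phosphorylation without drug. A much larger drop in the clones means the mutant can't carry the load. ROCK1 knockdown in the parent should also mimic your sensitization.

4. Return to your panel for an allele with near-normal kinetics, even if it shifts only tenfold. If none qualifies, try other pocket residues.

5. Repeat the rescue with and without ROCK2 knockdown, since you may need both isoforms resistant for full protection.

If a healthy allele preserves MYPT1 phosphorylation in drug and the gels still relax, then look for another target.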